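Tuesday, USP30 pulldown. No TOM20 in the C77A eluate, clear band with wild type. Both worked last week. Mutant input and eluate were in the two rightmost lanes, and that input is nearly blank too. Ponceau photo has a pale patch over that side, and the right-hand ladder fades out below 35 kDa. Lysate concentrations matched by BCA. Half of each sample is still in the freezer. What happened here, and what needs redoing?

The transfer failed on the right side of the membrane, so only the gel and blot need redoing. The ladder is the giveaway, since it fades regardless of anything in your samples, and TOM20, at about 16 kDa, sits in the affected region. This blot tells you nothing about C77A binding.

A trapped bubble or poor contact from tired sponges is likeliest, followed by a dry or incompletely wetted patch of membrane. If you kept the gel, Coomassie may show protein left behind there.

- Rerun the frozen wild-type and mutant samples together in the central lanes, with a ladder on each side.
- Use 0.2 µm membrane, fully wetted in methanol if it's PVDF, and fresh transfer buffer with 20% methanol.
- Roll out each layer, replace flattened sponges and make sure the cassette is snug and submerged. For wet transfer, 100 V for an hour in the cold is plenty.
- Check that the Ponceau is even before blocking.

Since this is your remaining half, test the cassette with spare lysate first, and swap it if the patch returns.

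I'd expect the band to come back. Repeat the pulldown only if TOM20 is still missing from the mutant lanes on an evenly transferred blot, and probe that blot for USP30 first to check bait recovery.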